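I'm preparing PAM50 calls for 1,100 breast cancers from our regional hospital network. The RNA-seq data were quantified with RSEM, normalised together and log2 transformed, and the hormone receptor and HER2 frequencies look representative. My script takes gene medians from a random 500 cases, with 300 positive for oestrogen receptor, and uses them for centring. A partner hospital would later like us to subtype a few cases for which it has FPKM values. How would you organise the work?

Add a recentring step. Although 500 cases sounds ample, many tumours are almost tied between two centroids, and slight shifts in the medians tip them over. Two runs of your script will probably disagree on about one call in twenty. This plan should bring that near one in a hundred.

1. Run your script to label all 1,100 cases provisionally.
2. Find each gene's mean log2 value in each subtype, using the full cohort.
3. Average those means without weighting by subtype size. Skip Normal-like if it is rare or disappears in some runs.
4. Subtract the result from the original log2 data and assign each case to the centroid with the highest Spearman correlation.
5. Start afresh from about ten random subsets and measure agreement between each pair of runs. Flag cases that switch or have two close top correlations.

Save the reference, but have your partner's reads reprocessed with your quantification and normalisation before using it. An RSEM reference transfers poorly to FPKM values.

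Describe the resulting calls as reproducible, since stability alone cannot show that they are biologically correct.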